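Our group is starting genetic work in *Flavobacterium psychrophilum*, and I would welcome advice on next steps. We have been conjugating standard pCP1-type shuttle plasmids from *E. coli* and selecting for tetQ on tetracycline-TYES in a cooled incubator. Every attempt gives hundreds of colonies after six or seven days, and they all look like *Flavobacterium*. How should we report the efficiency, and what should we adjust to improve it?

Hold off on reporting, because you could get those same plates with no transfer at all. Tetracycline can be leaky enough in this species for hundreds of unmodified recipients to grow in that time. They look right because they are *Flavobacterium*, and stronger donor counterselection will not remove them.

Your most useful adjustment is the marker. Keep the tetQ expression signals, but have them drive aac(6′)-aph(2″), and pour TYES with 10 µg/mL gentamicin. Plasmid-bearing colonies should come up after three or four days at about 18°C.

Alongside each attempt, mate the same donor lacking the plasmid, using equal cell numbers, the same plates and the same incubation. On gentamicin it should give nothing. Inspect both every day and pick while that remains true. Streak your picks beside the parent and extract the plasmid, since residual donor DNA can fool direct colony PCR. Your efficiency is the colony count times the proportion verified, divided by the viable recipients plated.

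The evidence covers only one strain on TYES, so try the control on tetracycline too. If it stays clear and your colonies yield plasmid, you can keep your vectors.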